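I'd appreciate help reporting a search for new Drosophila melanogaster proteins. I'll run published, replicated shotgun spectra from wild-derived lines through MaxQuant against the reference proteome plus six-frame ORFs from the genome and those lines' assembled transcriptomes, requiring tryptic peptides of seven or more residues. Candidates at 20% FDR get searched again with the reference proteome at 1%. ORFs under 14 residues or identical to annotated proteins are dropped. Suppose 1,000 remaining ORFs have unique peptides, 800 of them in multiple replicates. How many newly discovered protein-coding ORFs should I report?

Consider a peptide from an ordinary, annotated protein in a wild-derived fly. It carries that line's alleles, is released by trypsin, and may be deamidated or oxidized while waiting for injection. By the time it fragments, it may differ from its reference entry, and the search assigns it to whichever available sequence fits best.

If it carries an amino acid polymorphism, the line's assembled transcriptome supplies an exact match. That ORF is not identical to the annotated protein, so it survives the filter, and the variant peptide counts as unique. At roughly one to a few amino acid differences per thousand residues, around a few percent of peptides will differ from the reference in any line. Among tens of thousands of detected peptides, that could yield hundreds of apparently new ORFs. These are correct identifications of known genes, so no FDR threshold removes them.

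If the peptide is modified or fragments poorly, it may instead match one of millions of six-frame ORFs by chance. The first search retains that lucky ORF, and the second presents the same spectrum to it again, now against freshly generated decoys that underwent no such selection. The nominal 1% therefore understates the error. It is also pooled with abundant reference matches: 1% of an illustrative 50,000 peptides is 500 errors, which fall disproportionately among novel candidates. The same molecule produces the same mistaken match in each replicate, so recurrence offers little protection.

Neither 1,000 nor 800 should be reported as newly discovered protein-coding ORFs. There are 1,000 candidates, 800 of them recurrent, and the true number is probably far smaller but cannot be calculated from these counts. First remove ORFs that are alleles, fragments or isoforms of annotated genes, and peptides explained by substitutions, modifications or leucine/isoleucine equivalence. Then estimate FDR for the novel class alone, using a single search or carrying decoys through both passes. Report the survivors, supporting key examples with synthetic peptide spectra or ribosome profiling.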